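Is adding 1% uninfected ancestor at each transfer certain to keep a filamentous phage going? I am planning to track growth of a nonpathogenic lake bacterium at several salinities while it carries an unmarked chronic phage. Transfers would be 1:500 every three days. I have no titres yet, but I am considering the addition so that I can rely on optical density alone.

No. It works for M13 in E. coli diluted 1:100 daily, where the phage can otherwise vanish while cultures thrive. With your organism and schedule, neither the loss nor the cure is assured.

Freeze samples regularly and titre filtrates on the ancestor, following negatives with PCR. If titres sink and phage-free colonies remain infectable, restart from phage-positive stock with and without the supplement, treating controls equally and accepting added gene flow and horizontal transmission. If they resist infection, consider a selectable phage marker. For now, use plain transfers and monitor.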